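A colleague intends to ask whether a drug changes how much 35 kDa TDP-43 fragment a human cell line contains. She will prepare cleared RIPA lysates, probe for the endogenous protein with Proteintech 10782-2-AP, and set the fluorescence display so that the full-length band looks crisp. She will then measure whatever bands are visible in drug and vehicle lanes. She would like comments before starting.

The plan would measure full-length protein well, but it could miss the band she cares about. A crisp 43 kDa signal is no evidence that the much scarcer fragment is detectable. In SH-SY5Y cells, her antibody is unreliable for it, while Abcam ab57105 yields a faint band. Support for that contrast is limited and results are mixed across labs, so she should test it in her line.

The main revision is to probe matching lanes of vehicle, drug and TDP-43 knockdown lysates with each antibody. She should view both blots overexposed, since her planned display could hide the fragment. A usable band weakens with knockdown and starts strong enough to remain measurable after the decrease she hopes to detect.

Her numbers should come from unsaturated raw data, with local background removed and no bleed from 43 kDa. The fragment should be expressed against both the loading control and full-length protein.

I recommend proceeding with any antibody that meets those conditions. Should neither qualify, she should report the fragment as undetected, without claiming absence.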